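Read a viral entry screen hastily, and you might call the highest-scoring cell line the most susceptible. But if scores are divided by a supposedly universal control, they soar wherever that control fails, probably because its own entry route is blocked. Any relative score can swing because its yardstick differs between settings.

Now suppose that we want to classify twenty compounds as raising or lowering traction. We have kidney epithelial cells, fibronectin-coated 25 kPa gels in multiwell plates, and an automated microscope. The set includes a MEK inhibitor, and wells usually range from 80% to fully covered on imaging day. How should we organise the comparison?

Every label will depend on a yardstick that we haven't shown to be steady. Our vehicle wells correspond to the entry control, and coverage to the choice of cell line. As it happens, untreated traction can drop almost threefold as these sheets close, while MEK-inhibited traction stays at an intermediate value. Nobody knows why, and the other compounds may behave differently.

So one drug can be filed under "lowers" at 80% and "raises" at 100%, however carefully you match the wells. Test compounds and vehicle in both states, adjusting seeding to keep culture time and exposure equal. Never pool nearly closed fields with closed ones. Before assigning a label, plot absolute traction against coverage and see which group moved.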